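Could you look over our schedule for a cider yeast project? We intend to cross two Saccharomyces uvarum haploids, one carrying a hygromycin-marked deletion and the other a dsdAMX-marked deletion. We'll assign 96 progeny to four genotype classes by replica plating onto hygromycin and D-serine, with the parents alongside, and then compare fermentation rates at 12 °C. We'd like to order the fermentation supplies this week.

One of your two genotypes rests on D-serine growth alone. In S. cerevisiae, such calls can fail more often than antibiotic calls, roughly a tenth of the time or more. That is known only from one locus in one cross, so check your species directly. Neither well-behaved parents nor even segregation excludes miscalled progeny.

Schedule PCR for both alleles in 20 growers and 20 non-growers, drawn from both hygromycin classes, plus the parents. If none disagree, proceed provided an error rate up to about 7.5% is acceptable, or else sample more. After any confirmed mismatch, type all 96 before assigning classes.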